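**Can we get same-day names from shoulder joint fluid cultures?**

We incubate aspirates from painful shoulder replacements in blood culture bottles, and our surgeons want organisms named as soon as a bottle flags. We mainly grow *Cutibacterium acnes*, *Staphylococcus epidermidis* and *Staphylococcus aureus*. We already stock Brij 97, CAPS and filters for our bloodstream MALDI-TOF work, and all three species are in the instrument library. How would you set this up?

Most people would copy the blood protocol and add extra formic acid for those tough Gram-positive walls. That may identify your staphylococci while missing *C. acnes* altogether. The buffer is reported to lyse it, so it is lost at the filter before any acid is applied. You cannot judge buffer tolerance from the wall.

Support for this is slim, findings differ among labs, and joint fluid may behave differently, so test it yourself.

1. Subculture untreated broth from every bottle, and rely on anaerobic colonies for *C. acnes*. Plates also reveal mixed infections, which direct spectra usually miss.

2. Seed each of your three species into bottles containing blood, with matching bottles containing joint fluid. Include *Escherichia coli* as a positive control, and make sure the library recognises colonies of every strain.

3. Add 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS (pH 11.7) to 1 mL of broth. Pipette twenty times, stand it for two minutes at room temperature, filter and wash three times. Make two spots, dry 0.5 µL of formic acid onto each and overlay with 1 µL of matrix.

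4. Investigate persistent misses with equal aliquots of a clean, blood-free suspension, one in buffer and one in saline. Filter them, compare spectra and divide the buffer aliquot's retained cell count by the saline aliquot's. Use a microscope, because cells need only be intact to identify.

5. If only saline gives an identification, do not prolong the buffer step. Validate gentler chemistry or differential centrifugation without detergent.

6. For scattered misses, check that enough biomass reached the target. Wash more thoroughly if you see haemoglobin around 15, 7.5 and 3.7 kDa.

Finally, give your surgeons a separate agreement rate against subculture for each species. A pooled figure could conceal failure on one of their main concerns.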